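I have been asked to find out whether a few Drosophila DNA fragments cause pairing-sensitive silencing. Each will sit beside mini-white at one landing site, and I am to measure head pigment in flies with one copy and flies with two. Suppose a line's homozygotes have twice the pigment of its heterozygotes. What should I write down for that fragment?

My readings will reflect both the fragment and the reporter's own behavior. At some landing sites, mini-white alone gives homozygotes several times to roughly ten times the pigment of heterozygotes, so a doubling could conceal substantial repression.

I therefore need the empty reporter at my site, matched for age and sex. After subtracting background, I will divide each test line's heterozygote/homozygote ratio by the empty reporter's. Near 1 means little or no pairing-sensitive silencing, while higher scores are read as such silencing. The control crosses go on my list first.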